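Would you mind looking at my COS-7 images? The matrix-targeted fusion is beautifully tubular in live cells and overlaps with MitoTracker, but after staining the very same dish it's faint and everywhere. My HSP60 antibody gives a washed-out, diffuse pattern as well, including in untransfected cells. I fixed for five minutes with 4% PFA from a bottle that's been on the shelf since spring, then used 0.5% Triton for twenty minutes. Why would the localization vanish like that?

This sounds like underfixation, since endogenous HSP60 vanished too. Five minutes in aged PFA crosslinks poorly, and the long Triton step then washes out soluble matrix proteins. Your live images show that targeting is fine.

1. Fix for 15 minutes at 37°C in prewarmed 4% formaldehyde in PBS, freshly made or from a new methanol-free ampoule. Skip any cold rinse, which can fragment mitochondria.
2. Wash three times, then permeabilize with 0.1% Triton for 5 to 10 minutes.
3. Block in 3% BSA for 30 minutes and stain as usual.

Check the fusion's fluorescence after fixation and again after Triton to catch where any loss occurs. If it still fades, add 0.1% glutaraldehyde to the fixative and quench with fresh 0.1% sodium borohydride, checking that your antibody tolerates it.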